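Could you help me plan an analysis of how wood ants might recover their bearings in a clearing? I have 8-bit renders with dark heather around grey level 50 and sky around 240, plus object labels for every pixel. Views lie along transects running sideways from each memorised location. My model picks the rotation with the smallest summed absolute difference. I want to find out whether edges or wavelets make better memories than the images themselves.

Your sky sits about 190 grey levels above your heather. Mismatches along that boundary will probably swamp everything else, pulling the compass towards close bushes whose outlines move quickly along a transect. Edges and wavelet details are blank over uniform sky, so they could win simply by discarding it.

Use your labels to assign zero to sky in memorised and displaced views, preserving all other values. The gap then shrinks to about 50. Make this your principal baseline and show the untouched renders beside it. At 1°/px, the change can take pixels from near the bottom to a tie with edges, above wavelets.

Next, run everything at 0.5, 1, 2 and 4°/px, starting with first-level vertical Haar magnitudes for wavelets. Score the distance where 10% of locations have errors beyond 22.5°, and try other cutoffs. If wavelets lead, expect it at 0.5°/px, before downsampling blurs the distant plants.

Finally, add 5° and 10° of pitch and roll, then an obstruction, since each can change the winner. These expectations rest on narrow evidence, and heather may rank the encodings differently.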